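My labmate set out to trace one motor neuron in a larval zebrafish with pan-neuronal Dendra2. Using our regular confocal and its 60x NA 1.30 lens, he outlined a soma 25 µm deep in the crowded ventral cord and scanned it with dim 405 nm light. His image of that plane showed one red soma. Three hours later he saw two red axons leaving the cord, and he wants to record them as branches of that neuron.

The axons may belong to different neurons, because even dim violet light converts cells above and below the imaged plane. He should repeat in a fresh larva using primed conversion, which needs no microscope modification. With the same lens, he should scan within the soma at about 2 µs per pixel, applying 473 nm at 2–4 µW together with 635 nm at 1–2 mW, both measured at the sample, for up to a minute. This narrows conversion to around 4–8 µm axially. Before assigning branches, he must see only one red soma in side views.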